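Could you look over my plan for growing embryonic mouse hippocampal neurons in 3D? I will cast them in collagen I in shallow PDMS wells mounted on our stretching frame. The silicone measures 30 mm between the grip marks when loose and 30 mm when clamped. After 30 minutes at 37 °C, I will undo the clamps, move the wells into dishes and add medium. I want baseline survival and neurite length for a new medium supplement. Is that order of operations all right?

Yes, keep that order. Unclamping after gelation is dangerous when the silicone has been held stretched, because it springs back and compresses the set collagen. That can buckle the fibrils and kill most neurons over the next three days. Your silicone is 30 mm long both in and out of the frame, so it has no stretch to give back. You can let the gel set undisturbed before moving it, as with any ordinary collagen culture.

1. Coat the wells for two hours with 2 mg/ml dopamine in 10 mM Tris, pH 8.5, so that the collagen sticks. Rinse and dry them.
2. Mount them flat in the frame at the length you described.
3. Prepare neutralized collagen at 2.5 mg/ml with 2–4 million cells/ml, and keep it on ice while you fill the wells. Use the same cell preparation and collagen batch for both media.
4. Let the gels set for 30 minutes at 37 °C in a humidified incubator.
5. Undo the clamps and transfer the wells to dishes, supporting the silicone from below.
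6. Gently add warm medium, with the supplement in half the dishes and its vehicle in the rest.
7. At day 3 or later, assess survival by live/dead staining and run a metabolic assay on parallel gels. Include cell-free blanks for each medium.
8. Collect confocal stacks and trace neurite lengths at several depths, using the same culture age and imaging settings in both groups.
9. Repeat with independent cell preparations, and treat those preparations as your biological replicates.

Expect fibrils and neurites to have little overall direction, because the mould does nothing to orient them. That suits a baseline for survival and length. Your vehicle gels are the appropriate control, and you do not need to time the unclamping or open the frame early.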